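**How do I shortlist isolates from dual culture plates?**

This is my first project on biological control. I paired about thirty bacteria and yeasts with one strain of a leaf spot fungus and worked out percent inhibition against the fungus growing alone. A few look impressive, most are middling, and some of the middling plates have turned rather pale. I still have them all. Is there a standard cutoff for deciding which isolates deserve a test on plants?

**Best answer**

No inhibition cutoff will tell you which isolates kill. Lysis can begin after a colony has expanded, so your pale, middling plates might hold dead fungus while the impressive ones hold fungus that is perfectly viable.

Find out by replating. Punch the same size of fungal plug from the same spot on all plates, controls too, avoiding the candidate's colony. Give the plugs fresh agar and wait for good control growth, about two weeks for a slow species. Then compute vitality = 100 × treated regrowth/control regrowth, leaving out the plug's width. Around 100 means temporary suppression, and zero points to killing, unless the candidate came along and is still suppressing it.

I would also rerun in triplicate with two or more pathogen strains and a known non-antagonist. Killing often fails to carry across strains, and a harmless neighbor can cost a colony roughly a fifth of its diameter, so measure your own baseline.

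Prioritize isolates that nearly abolish regrowth in one strain and beat that baseline in the rest. After identity and safety checks, test strong reversible inhibitors alongside them, since whether killers work better on plants remains unsettled.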